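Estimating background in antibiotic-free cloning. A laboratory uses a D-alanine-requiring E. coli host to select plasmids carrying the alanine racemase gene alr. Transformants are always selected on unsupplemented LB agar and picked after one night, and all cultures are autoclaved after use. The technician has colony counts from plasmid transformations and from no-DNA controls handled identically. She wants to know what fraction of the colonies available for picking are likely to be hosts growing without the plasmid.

The no-DNA control answers this question directly. Counts on LB can mislead when they are used to claim that a cell-wall auxotroph is contained, because fragile escapees may die there yet survive in gentler surroundings. Such claims call for additional plating on osmoprotective medium. Here, however, colonies are only ever picked from overnight LB plates. A cell that cannot form a colony under those conditions contributes no background, so LB measures exactly the quantity required.

First, scale the control and transformation counts to the same amount of competent cells plated. Then divide the control count by the transformation count. For example, if equal platings gave two and 400 colonies, the estimated background would be 0.5%. If the control is blank, substitute three colonies before scaling to obtain an approximate 95% upper bound.

Calculate the fraction for each batch of competent cells, since spontaneous mutants vary in abundance between cultures. When it is small, pick a few colonies and verify the plasmid by PCR or restriction digest as usual.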